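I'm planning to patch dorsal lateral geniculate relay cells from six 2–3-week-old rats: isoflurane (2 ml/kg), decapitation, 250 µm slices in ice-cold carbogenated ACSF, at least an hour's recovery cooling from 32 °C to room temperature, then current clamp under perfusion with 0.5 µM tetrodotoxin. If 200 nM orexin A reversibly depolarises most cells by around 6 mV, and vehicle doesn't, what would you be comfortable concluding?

I picture the relay cell first receiving a brief, deep dose of isoflurane, assuming that the stated volume is vaporised in a chamber. The anaesthetic opens potassium leak channels and enhances inhibition, which could matter because orexin may work partly by closing potassium channels. But the cell is then cut into a thin slice and spends at least an hour in bubbled solution before being perfused. Very little volatile anaesthetic should survive that, and any remainder couldn't readily produce a depolarisation that comes and goes with orexin.

In the cold, the cell's pumps slow and it loses its long connections. During warm recovery it restores its ion gradients, and then I patch it and, in whole-cell mode, begin diluting its cytoplasm. Could it simply be drifting or deteriorating? A few millivolts of drift is possible, but a failing cell wouldn't recover on washout, and it would drift in vehicle too. Dialysis would more likely shrink a G protein response than create one.

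By the time orexin arrives, tetrodotoxin has silenced sodium spikes in the cell's neighbours. It still receives miniature synaptic events, and terminals, interneuron dendrites or glia could release transmitter without spikes. To explain my result, though, that release would have to sustain about 6 mV in most cells. That is much less likely than activation of the cell's own orexin receptors, which are typically excitatory. Glutamate and GABA blockers would tighten the argument, but I see nothing here that points to an indirect route.

I'd be comfortable concluding that 200 nM orexin A depolarises most sampled dorsal lateral geniculate relay cells in these juvenile rat slices independently of action potential-driven network activity, most likely by a direct postsynaptic action. The receptor subtype, ionic mechanism and effect of natural orexin release on visual transmission would remain open.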